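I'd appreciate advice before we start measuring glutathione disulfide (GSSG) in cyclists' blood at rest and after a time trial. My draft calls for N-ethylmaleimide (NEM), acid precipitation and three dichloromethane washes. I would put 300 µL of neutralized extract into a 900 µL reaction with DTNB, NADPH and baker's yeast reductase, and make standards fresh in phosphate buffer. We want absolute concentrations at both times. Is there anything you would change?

Replace the dichloromethane with octanol, and extract your standards too. At your extract fraction, dichloromethane leaves neutralized standards with about half their cycling rate, so your cyclists could read twofold low. Chloroform and ethyl acetate leave even less. Octanol leaves nearly the full rate. Carryover of dissolved solvent is the leading explanation, although residual NEM or acid hasn't been excluded, and the switch helps regardless.

1. Dilute each fresh sample tenfold in hypotonic buffer, immediately adding NEM to about 2 mM. Wait two minutes.
2. Mix in 5 µL of 60% trichloroacetic acid per 150 µL, then pellet the protein.
3. Shake about 150 µL of supernatant with 750 µL of octanol for two minutes. Centrifuge for 30 seconds and remove the upper phase. Repeat twice, without evaporation.
4. Neutralize the remaining layer in 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.

Matched standards alone should correct the bias, but your low resting samples would still lose signal. Make both changes before the first ride.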